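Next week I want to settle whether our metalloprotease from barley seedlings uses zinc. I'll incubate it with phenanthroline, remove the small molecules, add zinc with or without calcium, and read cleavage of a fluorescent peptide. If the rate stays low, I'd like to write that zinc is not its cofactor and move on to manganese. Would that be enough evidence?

A rate after add-back reflects two things: whether I supplied the right metals, and whether the stripped sample could still respond. My plan can't separate them. The isolated ColT collagenase peptidase domain shows the danger, since zinc plus calcium revives it after overnight EDTA but not after phenanthroline. That finding isn't uniform across labs, and for barley it is a possibility I need to check directly.

So I need three overnight tubes in the cold, with equal solvent: EDTA, phenanthroline and neither. I'll start the chelators at 10 mm concentration, meaning 10 millimoles per liter. After desalting, portions of each get nothing, 10 µM zinc, 10 mM calcium or both for 30 minutes, with the same additions in the assay. Unstripped enzyme with both metals sets my scale, and each tube's no-metal portion sets its baseline.

If nothing recovers, I'll desalt once more, vary the zinc and wait longer. If zinc helps after either chelator, failure after the other won't count against it. I'm adding the EDTA tube and postponing the manganese work until I've compared them.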